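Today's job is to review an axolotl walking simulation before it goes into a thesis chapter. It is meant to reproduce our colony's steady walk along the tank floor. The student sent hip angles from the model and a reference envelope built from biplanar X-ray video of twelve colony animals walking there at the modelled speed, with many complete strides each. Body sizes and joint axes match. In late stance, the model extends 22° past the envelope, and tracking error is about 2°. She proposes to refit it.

Before agreeing, I want to be clear about what that boundary represents. An overshoot of around 20° would be weak grounds for rejecting a gait if the boundary came from a handful of ligament-only cadavers. Those limits depend on which individuals were dissected and how far anyone dared to push them, and a living animal can walk outside them.

This envelope was recorded from living axolotls doing the very thing the model is supposed to do. It covers whole strides at the right speed, in the same coordinates, so the direct comparison is the right one. The discrepancy is also about ten times the tracking error. I have no reason to widen the reference.

I'll tell her to go ahead with the refit. She should overlay the model and the recordings across the stride, correct the late-stance extension, and then check all three rotations together. The chapter can say plainly that the first version extended the hip too far to represent this colony's steady walk.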